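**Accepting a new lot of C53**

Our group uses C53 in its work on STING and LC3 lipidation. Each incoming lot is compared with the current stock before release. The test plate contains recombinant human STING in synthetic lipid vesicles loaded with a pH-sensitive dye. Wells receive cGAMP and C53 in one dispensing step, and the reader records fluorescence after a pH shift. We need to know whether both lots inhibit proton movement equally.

The usual approach is to dispense agonist and inhibitor together, which in cells can strand STING in pre-Golgi puncta. TBK1 still becomes phosphorylated there, making lost lipidation look channel-specific. This plate contains synthetic vesicles with no trafficking pathway, so dispense together as usual.

1. Prepare matching dilution series of both lots at constant solvent concentration, because solvent can alter leakage.
2. Use one vesicle batch, so that STING content is comparable.
3. Include inhibitor-free wells and compound-matched, protein-free vesicles to define full activity and background.
4. Apply the pH shift and fit initial slopes, because endpoints converge as the gradient dissipates.
5. Subtract background and divide by the corrected inhibitor-free rate to put both lots on one scale. Accept the lot if the curves agree within normal replicate variation.
6. Remind anyone taking aliquots for cells to add C53 after Golgi arrival, before lipidation, and to image Golgi entry and exit. Evidence for trapping differs among labs, so they should check their own line.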